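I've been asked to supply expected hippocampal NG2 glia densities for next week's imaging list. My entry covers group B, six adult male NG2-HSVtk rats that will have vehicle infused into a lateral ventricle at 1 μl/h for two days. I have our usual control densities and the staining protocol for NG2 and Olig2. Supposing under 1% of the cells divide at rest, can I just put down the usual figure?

The transgene and the two-day pump make me pause, because I know a case where expecting little change fails badly. When these rats get continuous intraventricular ganciclovir at 10 mg/ml and 1 μl/h, over 99% of their hippocampal NG2 glia disappear in two days, and neurons are substantially damaged. The low resting division rate gives no warning of it. Results differ between labs, so for a drug group I would check our own depletion against vehicle-infused transgenic littermates.

But group B is getting vehicle. The thymidine kinase kills by converting ganciclovir, and these animals will have none to convert. There is no drug-induced loss for me to forecast, and the division rate doesn't enter into it.

I'll count as we normally do, using matched hippocampal fields on the infused side and requiring both NG2 and Olig2 so that I leave out pericytes. Each rat will contribute one density. Our ordinary control figure goes on the list, with its usual spread.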